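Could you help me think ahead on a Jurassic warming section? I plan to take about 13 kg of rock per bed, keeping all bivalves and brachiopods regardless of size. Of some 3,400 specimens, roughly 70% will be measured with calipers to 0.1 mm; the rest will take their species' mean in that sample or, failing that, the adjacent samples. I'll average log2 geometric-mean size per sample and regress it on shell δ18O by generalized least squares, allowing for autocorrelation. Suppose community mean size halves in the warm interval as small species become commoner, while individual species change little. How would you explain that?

I first want to know what separates the warm samples from the others besides temperature. Halving is a drop of one log2 unit, so I need an error of about that size to overturn it, and caliper precision is far too fine to matter.

The borrowed sizes deserve a look, because a value taken from a neighbouring bed assumes that the species did not change. That error would not cancel if warm beds held more broken shells. But about 70% are measured, and borrowing from adjacent samples is only the fallback for the remainder. Even if half the missing values were borrowed and each was twofold too large, the mean would shift by roughly 0.15 units. Real dwarfing would also still show in the measured shells, which I would use alone for the within-species comparison.

Equal rock mass also need not mean equal recovery, since soft marl releases small shells more readily than hard limestone, and currents sort them. To manufacture a halving, however, this would have to transform the species proportions just when the water warmed. Bulk sampling without a size cutoff removes the main collecting bias, and nothing described suggests such a coincident change in preservation. Comparing beds of similar lithology would be a sufficient check.

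I would therefore explain the result as a change in community composition: small species gained relative to large ones, with little dwarfing within species. I would show this by recalculating each sample with every species fixed at its overall mean size, which should reproduce most of the decline, and then separating losses, arrivals and abundance shifts among survivors. Size should correlate positively with δ18O, since warmer water gives lighter calcite. Warming plausibly favoured small, quickly maturing species with lower total food and oxygen needs, although the regression alone cannot separate heat from accompanying changes in food or oxygen supply.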